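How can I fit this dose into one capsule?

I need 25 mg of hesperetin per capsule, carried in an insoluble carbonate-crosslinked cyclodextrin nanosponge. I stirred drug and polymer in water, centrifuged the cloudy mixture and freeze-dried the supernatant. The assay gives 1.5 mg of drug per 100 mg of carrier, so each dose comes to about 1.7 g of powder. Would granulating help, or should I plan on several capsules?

Best answer: Revisit the loading before designing the capsule. Hesperetin barely dissolves in water, so little was available to enter the polymer, and any loaded particles that sedimented went out with your pellet. Soaking in concentrated ethanolic drug and keeping the solid can raise loading roughly tenfold, even though ethanol weakens cavity binding.

Check that a pinch of polymer stays insoluble and does not turn sticky in absolute ethanol. Then dissolve the drug completely, aiming for 10 mg/mL, add carrier at 5 mg/mL, and stir for 48 hours in the dark at room temperature. Filter and dry the solid for about three days at 25 °C. The evidence for this is narrow, so run water and 50% ethanol too, filtering all three alike.

Extract and assay each product, and calculate L = 100 × drug mass / carrier mass. Your fill weight is 25 × (100 + L) / L mg, so if L reached 15, you would need about 190 mg. Before relying on that figure, compare microscopy and release with a physical mixture to check for surface crystals.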